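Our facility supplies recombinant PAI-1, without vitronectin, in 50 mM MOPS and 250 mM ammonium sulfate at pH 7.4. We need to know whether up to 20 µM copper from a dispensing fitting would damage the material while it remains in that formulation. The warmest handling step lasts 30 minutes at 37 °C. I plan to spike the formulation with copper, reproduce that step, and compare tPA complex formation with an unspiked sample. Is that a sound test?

A hasty report might turn an unchanged band into the claim that PAI-1 is resistant to copper, when it supports a statement about this formulation only. High ammonium sulfate misleads when someone carries it into a challenge meant to reveal the free protein's sensitivity. You are asking about damage in the formulation itself, so any protection it gives is part of the answer. Your plan is sound, and lowering the salt would test a different product.

1. Divide one batch into replicate aliquots at the protein concentration you actually supply, keeping the ammonium sulfate at 250 mM.
2. Prepare an unspiked control and copper spikes covering the expected contamination, such as 5, 10 and 20 µM CuSO₄. Add a higher level if you want to establish a margin. Keep the added volumes small and equal.
3. Check the pH, because copper can lower it. A shift caused by realistic contamination is worth recording, and any deliberately high spike should be readjusted to 7.4 with NaOH.
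4. Hold all aliquots for 30 minutes at 37 °C. If the material would also spend a long time in storage after contact with the fitting, reproduce that separately, because the effect of a dose depends on time.
5. Add equimolar tPA, run the gel, and quantify the complex by densitometry.
6. Subtract background and divide each value by that of the incubated unspiked control, so that ordinary handling losses are not blamed on copper.

Decide beforehand how much loss is acceptable, and make sure your replicates are tight enough to detect it. Little loss is expected at these copper levels in this buffer. If the spiked samples stay within your limit, conclude that the formulation tolerates 20 µM copper under the handling you tested, and keep the buffer as it is.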